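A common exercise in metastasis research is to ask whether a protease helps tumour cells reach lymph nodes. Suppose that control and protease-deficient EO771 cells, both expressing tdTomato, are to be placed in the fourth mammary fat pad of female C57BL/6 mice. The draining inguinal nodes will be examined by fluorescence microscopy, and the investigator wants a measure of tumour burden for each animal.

Identify the follicular dendritic cell (FDC) networks and exclude their signal before scoring anything as tumour. In this model they collect tdTomato to a similar degree whether the tumour spreads well or badly. Total fluorescence thus exaggerates metastasis and could conceal a real effect of the protease. Selecting red, CD45-negative cells is no safeguard, because FDCs also lack CD45.

The recommended procedure, which still awaits direct comparison with bulk fluorescence and cytometry, uses stained sections. Take nodes when primary tumours reach a common size, and note how long each took to get there. Fix the nodes and cut cryosections at three or more levels, as small deposits are easily missed. Stain for CD21/35 to reveal the networks and IgD to outline the follicles, and add DAPI.

Disregard red meshwork on the networks. Disregard reporter within sinus macrophages as well, staining for them if necessary. Then search the subcapsular sinus and the tissue beneath it, and express burden as the number of whole, nucleated, reporter-filled cells without CD21/35.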